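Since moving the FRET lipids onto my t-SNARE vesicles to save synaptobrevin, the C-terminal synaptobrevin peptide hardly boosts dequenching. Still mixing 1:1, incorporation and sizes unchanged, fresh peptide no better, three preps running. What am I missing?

My best bet is the swap itself. Stimulation by this peptide can look strong with labelled v-vesicles and weak with labelled t-vesicles, even in well-matched preps. Neither orientation is necessarily the true one.

The cause is unsettled. Basic residues on the t-SNAREs may pull anionic dyes out of v-membranes without fusion, inflating your old signal. Or a subset of v-vesicles may fuse repeatedly, so the two populations take part unequally.

Check by phosphate assay that your 1:1 really is by lipid. Even then, the average dilution can only reach twofold, leaving little headroom. Compare initial rates and try a fourfold excess of unlabelled vesicles.

The dyes may also be affecting the t-SNAREs or the peptide, since they now sit beside syntaxin's basic juxtamembrane region. Try reducing each to about 0.8 mol% and matching the overall charge to your old t-vesicles. Your raw traces will help here: a higher rate without peptide suggests less room for activation, while a lower rate with peptide suggests a lost response.

Also, if you preincubate the peptide with the t-vesicles, it now meets the labelled population before you take your baseline. Add it to labelled vesicles alone and check whether the starting or detergent signal shifts.

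The quickest deciding experiment is to make labelled and unlabelled versions of both vesicles from the same protein batches, checking that their dye spectra match with and without detergent. Run both orientations with and without peptide, at 1:1 and 1:4 labelled to unlabelled, with a soluble synaptobrevin control. If excess partner restores the boost, the readout was limiting. If only the original orientation works at either ratio, suspect dye transfer, uneven participation or dye interference. If neither works, suspect the t-SNARE batch.

If the difference holds, report both orientations separately, and don't quote either, or their average, as the extent of fusion. Check the boost by content mixing with external competitor to block leakage signal, also both ways round, since that readout can be asymmetric too.

To save synaptobrevin, you can label the v-vesicles again and use one part labelled v to between four and nine parts unlabelled t. That gives a larger response, but keep the reversed orientation alongside it, because a larger signal need not mean more fusion.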